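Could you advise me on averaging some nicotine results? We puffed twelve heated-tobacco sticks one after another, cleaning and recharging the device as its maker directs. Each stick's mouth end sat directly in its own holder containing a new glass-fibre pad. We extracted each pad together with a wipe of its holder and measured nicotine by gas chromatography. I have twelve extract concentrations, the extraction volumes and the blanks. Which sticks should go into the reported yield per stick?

A stick's nicotine result can depend on earlier sticks when their aerosol has coated the surfaces that it must pass. This matters when consecutive sticks feed an online analyser through shared tubing and a filter. Condensate appears to take up nicotine and release it slowly, so readings become smaller and later, and only the first few sticks on a clean path should be trusted.

Your sticks each discharged straight onto a new pad, and you extracted what was deposited. Nothing accumulated between the stick and the collector, so use all twelve in the ordinary way.

1. Confirm that the extracts lie within the calibration range and that your check standards pass.
2. Calculate each yield as (extract concentration − blank concentration) × extraction volume, allowing for any further dilution.
3. Exclude a stick only for a recorded fault, such as a leak or an interrupted heating cycle.
4. Report the mean in milligrams per stick, with the standard deviation, the number of sticks and the puffing regime.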